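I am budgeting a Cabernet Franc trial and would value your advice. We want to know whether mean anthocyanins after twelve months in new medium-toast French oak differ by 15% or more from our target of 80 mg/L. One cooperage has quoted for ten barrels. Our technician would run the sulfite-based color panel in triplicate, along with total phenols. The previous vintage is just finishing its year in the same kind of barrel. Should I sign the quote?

Test the previous vintage before signing, because the assay could decide whether ten barrels are ample or far too few.

Your panel obtains anthocyanins by taking scaled sulfite-resistant color away from total pigment color. After a year, the remainder can be small and have a coefficient of variation (CV) of 30–50% among one cooperage's barrels, even when phenols vary by only 3%.

Against a fixed target, use n = (2.8 × CV/d)² for 80% power at 5% significance. With d = 15 and a CV of 37%, you would need about 48 barrels.

Draw a separate sample from each older barrel and divide it between your panel and either HPLC or the pH-differential assay. Calculate each assay's CV from the barrel means. The alternatives may come in at 3–10%, in which case ten barrels are enough. That range rests on few barrels of other wines, and why it is lower is unresolved, so verify it before budgeting around it.

Do not count on triplicates. Observed CV² equals barrel CV² plus assay CV²/3, so the barrel term stays intact. When the trial ends, recalculate the CV and report the interval you achieved.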